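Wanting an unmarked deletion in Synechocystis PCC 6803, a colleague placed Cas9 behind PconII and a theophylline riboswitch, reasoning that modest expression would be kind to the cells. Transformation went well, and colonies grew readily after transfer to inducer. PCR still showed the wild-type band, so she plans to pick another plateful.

More picking is unlikely to help. Healthy transformants show that leak is tolerable, but induction must also supply enough Cas9 to cut roughly twenty chromosome copies, and PconII tends to fall short. She should pair a strong promoter with a tight switch by assembling Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. Evidence covers few loci, so she should confirm heavy killing and edited survivors on 0.25 mM theophylline against a no-Cas9 control. Including PnrsB driving LVA-tagged MazF lets her cure the plasmid on nickel afterward.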